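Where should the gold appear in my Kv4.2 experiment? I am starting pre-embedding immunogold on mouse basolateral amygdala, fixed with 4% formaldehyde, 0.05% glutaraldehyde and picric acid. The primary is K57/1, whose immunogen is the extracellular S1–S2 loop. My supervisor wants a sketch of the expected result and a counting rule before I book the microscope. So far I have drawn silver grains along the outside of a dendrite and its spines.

Move the grains to the cytoplasmic side, along the extrasynaptic membranes of somata, dendrites and spines. That is where K57/1 labels aldehyde-fixed rodent amygdala, despite its immunogen. Counting only outer grains would discard most of your signal.

To establish the side in your own material:

1. Start from how this antibody behaves in similarly fixed tissue. That is a better guide than a topology diagram.
2. Run a permeabilized pilot, even though the nominal epitope is extracellular. After your fixation, cryoprotect in sucrose and freeze-thaw so that reagents can get inside.
3. Score both sides of membranes cut cleanly in cross section. Process an antibody against the intracellular C-terminus of Kv4.2 alongside, and compare both side and distribution.
4. Confirm with a method that has different weaknesses. Peroxidase product diffuses but identifies the compartment, and should lie inside dendrites. SDS-digested replicas avoid penetration limits and separate the leaflets. Inspect both faces, expecting K57/1 on the protoplasmic face, although extracellular epitopes normally label the exoplasmic face.
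5. Process knockout tissue identically, ideally with an independent marker for the relevant cells. Accept the inner labeling if it disappears there and matches the C-terminal antibody.
6. Write your counting rule around the observed side, using a fixed band that covers the validated particles. If you later add an antibody that labels the opposite replica face, use matched complementary replicas.

Grain size and oblique sectioning cannot explain a pattern shared by gold, peroxidase and replicas. The actual cause is unknown. Processing might relocate the loop, or the assumed topology might be inaccurate, but neither has been shown.

The evidence is thin, qualitative and confined to this antibody. It does not predict other antibodies or live-cell binding, or overturn native topology. Even a clean knockout shows only that labeling depends on Kv4.2, without identifying the epitope. Give the predicted epitope and observed label separate symbols in your sketch.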